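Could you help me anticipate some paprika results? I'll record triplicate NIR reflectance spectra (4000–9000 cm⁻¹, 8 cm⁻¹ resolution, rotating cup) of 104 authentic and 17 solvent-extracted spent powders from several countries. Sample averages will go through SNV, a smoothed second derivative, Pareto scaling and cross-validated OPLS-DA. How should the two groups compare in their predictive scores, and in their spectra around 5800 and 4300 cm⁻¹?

NIR reflectance analysis grew up on ground grain and similar agricultural materials. It relies on a reasonably uniform, diffusely scattering powder whose constituents differ at percent levels without water overwhelming the spectrum. Paprika meets those conditions. Its intense colour comes from electronic absorption in the visible, well outside this range. Authentic powder contains very roughly 10–15% lipid, most of which solvent extraction removes.

With many variables and only 17 spent samples, OPLS-DA could manufacture a separation from chance variation. That would matter if the real difference were comparable to the noise, but losing around a tenth of the sample's mass changes several strong, correlated bands. Averaging triplicates before cross-validation also keeps scans of one powder from appearing on both sides of a split. Overfitting may slightly flatter the fitted plot, but it is unlikely to account for the separation.

Extraction could also alter particle size and moisture. SNV and the second derivative suppress most scattering differences, while the main water bands, near 5200 and 6900 cm⁻¹, lie away from the regions of interest. Residual effects should be small beside the oil loss.

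The groups should therefore form clearly separated clusters along the predictive component, with little or no overlap under cross-validation, although the sign of the axis is arbitrary. Authentic paprika should absorb more strongly near 5800 cm⁻¹, the C–H first overtone region, and near 4300 cm⁻¹, where lipid C–H combination bands fall at about 4330 and 4260 cm⁻¹. In the second derivative, these will appear as deeper negative troughs. Spent powders should show weaker features in both places, with some signal remaining from carbohydrate, protein and residual oil.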